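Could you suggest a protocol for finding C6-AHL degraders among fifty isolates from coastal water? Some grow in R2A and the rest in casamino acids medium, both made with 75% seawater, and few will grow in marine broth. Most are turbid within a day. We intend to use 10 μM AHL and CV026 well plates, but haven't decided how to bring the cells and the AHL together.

That undecided step matters, because you will be inferring activity from a response that is no longer there. The inference holds only if the response would have survived the same treatment without the organism. Otherwise the vehicle's effect gets recorded under each sample's name.

The handiest vehicles for you are the two growth media, and both can abolish the halo from 10 μM C6-AHL over 24 hours with nothing growing in them. All fifty isolates would seem to be degraders. It might be alkalinity or it might be interference with the biosensor, but we don't know, so don't rely on adding buffer.

Let each isolate grow in the medium it likes, and have it meet the AHL in phosphate-buffered saline (PBS). Once you've seen a strong halo from AHL incubated in PBS alone, pellet 0.5 mL of each culture at 7,000 × g for five minutes. Wash once, resuspend in 0.5 mL of PBS with 10 μM AHL, and shake at 150 rpm and 30°C for up to 24 hours. Carry cell-free PBS, with and without AHL, through the same steps.

Make sure the final pH is below 7.5, spin again, and load equal volumes of supernatant. After 24 hours at 30°C, take weak or missing halos as candidates, as long as the incubated AHL control is clearly purple.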